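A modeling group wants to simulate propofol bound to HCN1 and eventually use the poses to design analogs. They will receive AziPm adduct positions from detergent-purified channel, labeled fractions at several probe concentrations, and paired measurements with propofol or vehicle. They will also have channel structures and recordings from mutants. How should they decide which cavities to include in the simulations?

The adducts locate AziPm, whereas the simulations concern propofol. To connect them, write a peptide's labeled fraction as L, and define protection as P = 1 − L(propofol)/L(vehicle), measured at 10 μM probe and 1 mM drug.

If propofol displaces the probe, L falls and P is positive. The reverse inference is weaker. P could stay near zero if the probe bound more tightly, if both molecules fitted together, or if the probe just stuck nearby. Therefore P near zero cannot exclude a cavity.

This matters in detergent-solubilized HCN1, where S6 labeling shows no clear protection yet adjoins a probable propofol site. Which explanation applies is unsettled. Filtering on P would remove that lead from every later simulation and design.

It follows that P should set priority, a workable rule although not a proven improvement. Model first the protected sites that label at low concentration and plateau, demoting domains dispensable for the response. Carry the others as unresolved, and simulate those with independent structural or functional support, searching one to two helical turns around the adduct.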